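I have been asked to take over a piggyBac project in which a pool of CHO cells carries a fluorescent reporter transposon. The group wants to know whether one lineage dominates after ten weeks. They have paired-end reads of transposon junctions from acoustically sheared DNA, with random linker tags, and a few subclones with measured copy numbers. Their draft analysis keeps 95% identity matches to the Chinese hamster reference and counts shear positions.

These reads arise by repeatedly sampling the DNA beside each insertion, just as with viral vectors. If one CHO flank differs from the reference, the identity filter could erase that insertion entirely. I will use BWA-MEM without that cutoff, filtering on mapping quality and intact junctions. Dominant lineages also exhaust shear positions, so I will calculate each site's share of distinct tags and compare it with its read share. I am extrapolating from limited vector evidence, so I will first check that subclones with k copies give k sites near 1/k.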